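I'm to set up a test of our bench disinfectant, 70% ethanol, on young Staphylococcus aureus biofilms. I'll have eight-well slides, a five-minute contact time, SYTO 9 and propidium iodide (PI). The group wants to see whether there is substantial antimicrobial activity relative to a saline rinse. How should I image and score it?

I'd be detecting injury through something injury can remove, which tends to hide the hardest-hit cells. Neuron counts can understate a treatment's effect that way, when cells whose marker it silenced are thrown out. Here, bacteria that have apparently lost their nucleic acids can miss PI but keep a SYTO 9 rim that PI won't displace, passing as live in widefield. Without much extracellular PI staining, green then caps survival and red gives minimum damage. Results elsewhere are mixed, so a survival estimate would need the green cells checked at higher resolution.

But I'm only looking for substantial activity, and ordinary staining remains useful for that. I'll stain both groups as usual, take widefield images at matched settings, and report whether ethanol produces a large rise in the red fraction.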